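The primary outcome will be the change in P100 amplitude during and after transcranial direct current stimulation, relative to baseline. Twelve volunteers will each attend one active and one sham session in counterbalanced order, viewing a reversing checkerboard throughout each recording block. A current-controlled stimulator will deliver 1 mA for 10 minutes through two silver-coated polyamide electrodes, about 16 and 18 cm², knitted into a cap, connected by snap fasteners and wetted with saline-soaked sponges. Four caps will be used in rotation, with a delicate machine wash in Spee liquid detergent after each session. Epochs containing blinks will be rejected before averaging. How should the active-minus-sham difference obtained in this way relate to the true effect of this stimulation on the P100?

The active-minus-sham difference should estimate the true effect of this stimulation on P100 amplitude without appreciable systematic bias, subject to the sampling error of twelve volunteers.

Subtracting baseline removes day-to-day differences in starting amplitude, while sham accounts for habituation, fatigue and wearing the cap. Counterbalancing spreads order effects across conditions, and blink rejection removes a major source of artefact.

Laundering could in principle wear the silver enough to impair contact, but 24 sessions shared among four caps means only about six delicate washes each. Any rise in resistance should be small beside that of the skin interface, and the stimulator will adjust its voltage to maintain 1 mA. The saline sponges will continue to spread the current, and active and sham sessions will use similarly worn caps. Washing should therefore change neither the dose nor the comparison.

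We will report the mean paired difference and its 95% confidence interval during and after stimulation, reading a negative value as suppression of the P100 and a positive value as enhancement.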